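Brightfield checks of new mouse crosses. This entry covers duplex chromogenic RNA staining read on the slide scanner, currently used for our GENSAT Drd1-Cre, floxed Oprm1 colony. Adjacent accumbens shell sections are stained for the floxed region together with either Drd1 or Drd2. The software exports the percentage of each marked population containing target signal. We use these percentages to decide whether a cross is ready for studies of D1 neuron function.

1. Include Cre-negative littermates in every run. D2 neighbors are an unsafe standard because most can also lose the message with this driver.
2. Include germline-null slides, since even a deletion-directed probe may mark around one null cell in five.
3. Compute (conditional − null) / (Cre-negative − null) from each population's percentages. This estimates retention above background.
4. Approve the cross as D1-selective only when D1 scores near zero and D2 near one. How widely D2 loss occurs across alleles is unknown, so each cross needs its own check.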